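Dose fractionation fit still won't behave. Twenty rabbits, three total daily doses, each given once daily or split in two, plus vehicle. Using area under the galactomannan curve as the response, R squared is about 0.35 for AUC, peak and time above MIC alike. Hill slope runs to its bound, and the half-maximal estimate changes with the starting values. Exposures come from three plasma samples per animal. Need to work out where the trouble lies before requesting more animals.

The likeliest trouble is that your data don't define a sigmoid curve. A slope at its bound and a wandering half-maximal estimate usually mean the doses missed the transition, or noise hides it. Similar R squared values are also unsurprising, because once versus twice daily dosing may barely separate the indices.

Start by plotting each rabbit's response against total daily dose, marked by schedule and including vehicle. Then check these in order:

- Some rabbits may have been positive before infection. They can stay high at any dose and mimic failures, so check preinoculation values or assay stored sera. Subtracting baseline is unreliable because high background masks change. Exclude their galactomannan data by one rule applied blind to treatment, keep their PK, and report exclusions by group and both fits.
- The doses may miss the informative range. Look for all treated groups sitting on one plateau, or a jump between adjacent doses. Fix the Hill slope at 1, anchor the baseline to vehicle, and profile the likelihood for the half-maximal exposure. A flat profile means these data can't estimate it.
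- The response may be distorted. Early deaths shrink the galactomannan area, making failures look like successes, and saturated readings flatten it. Rerun saturated sera diluted, use a common time window, and adjust for pretreatment galactomannan in rabbits that were negative before infection. Time-averaged values are a useful sensitivity check.
- The indices may be confounded. Plot them against each other. If correlations are around 0.9 or higher, or time above MIC is mostly 0 or 100 percent, more rabbits on these regimens won't identify the driver.
- The exposures may be noisy. Three samples give weak individual estimates, especially of peak. Fit one population PK model to all animals, adding any richer rabbit data, and check shrinkage. If nominal dose predicts response better than estimated exposure, suspect the PK.

If the fit remains unstable, report a simple regression on log dose plus schedule in the treated animals, and call the driver unresolved. With about three rabbits per group, finding no schedule effect is weak evidence.

Before requesting animals, simulate the next design using your observed variability. I'd locate the half-maximal dose first, then fractionate around it at wider intervals, such as every 8, 24 and 48 hours if the half-life suits. Read baseline galactomannan before inoculating, while positives can still be replaced.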